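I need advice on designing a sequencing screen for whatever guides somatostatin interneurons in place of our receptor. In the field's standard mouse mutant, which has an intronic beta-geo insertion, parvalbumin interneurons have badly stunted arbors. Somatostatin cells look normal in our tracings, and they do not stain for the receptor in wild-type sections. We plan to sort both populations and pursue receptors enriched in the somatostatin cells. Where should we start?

Trace somatostatin cells in a verified germline deletion before paying for the screen. Splicing around your insertion could leave enough receptor to spare them, so the substitute you seek may not exist.

Remove an early coding exon with germline Cre, breed Cre out, intercross, and confirm protein loss by western blot. Compare both populations across the two alleles at matched age and background. Also recheck the negative staining by imaging whole cells with a tagged allele through development. Proceed with the screen if somatostatin arbors remain normal in the null.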